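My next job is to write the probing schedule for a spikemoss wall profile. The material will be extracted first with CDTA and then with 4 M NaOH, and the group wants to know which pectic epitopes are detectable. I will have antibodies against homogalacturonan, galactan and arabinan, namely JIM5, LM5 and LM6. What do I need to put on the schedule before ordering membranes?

Most people would start with pectin antibodies on the CDTA extract alone. If I do that, I could miss most of the signal, since all three epitopes can appear mainly in NaOH. That is known for Selaginella moellendorffii, with thinner evidence for a second spikemoss, so reading both extracts will show whether ours follows suit. Losing methyl esters is no reason to exclude JIM5, which still binds in those alkali extracts. I will schedule every pectin antibody against both fractions and try LM19 beside JIM5 for homogalacturonan it might overlook.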